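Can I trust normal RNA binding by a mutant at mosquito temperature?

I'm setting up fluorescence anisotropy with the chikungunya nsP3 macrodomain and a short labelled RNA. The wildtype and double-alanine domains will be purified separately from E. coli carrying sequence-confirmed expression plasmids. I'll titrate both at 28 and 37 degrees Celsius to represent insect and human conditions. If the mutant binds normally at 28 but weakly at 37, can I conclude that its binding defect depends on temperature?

Your protein is an isolated domain made from a confirmed bacterial clone, and the RNA in the well is only a binding partner. That means you can attribute the curves to the mutant.

A similar pattern deserves suspicion in cells carrying a replicon. There, a chikungunya double-alanine mutant can appear normal in mosquito cells while wildtype genomes take over, so the replicated RNA has to be sequenced. Such a takeover requires viral RNA copying. Nothing in your assay can do that, and an ordinary binding analysis is enough.

1. Check the purity of both preparations, measure their concentrations by the same method, and put them in the same nuclease-free buffer. Match the pH at the two working temperatures.

2. Hold the labelled RNA well below the expected dissociation constant. Titrate protein from well below that constant to saturation, and include wells with RNA alone.

3. Let the samples equilibrate at each temperature until the readings stop changing. Use separate baselines, because temperature alters molecular tumbling and hence anisotropy. Check that binding does not appreciably change total fluorescence.

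4. Fit r = r_free + (r_bound − r_free) × P / (Kd + P), where r is anisotropy, P is protein concentration and Kd is the dissociation constant. If the RNA concentration approaches Kd, use the quadratic binding equation. If a curve never approaches a plateau, give a lower limit for Kd.

5. Repeat with independent preparations, and calculate mutant Kd divided by wildtype Kd at each temperature, with confidence intervals. Using ratios allows for any effect that warming has on wildtype too.

If the ratio is near one at 28 degrees and clearly higher at 37, report that the substitutions cause a temperature-dependent RNA-binding defect in the purified domain.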